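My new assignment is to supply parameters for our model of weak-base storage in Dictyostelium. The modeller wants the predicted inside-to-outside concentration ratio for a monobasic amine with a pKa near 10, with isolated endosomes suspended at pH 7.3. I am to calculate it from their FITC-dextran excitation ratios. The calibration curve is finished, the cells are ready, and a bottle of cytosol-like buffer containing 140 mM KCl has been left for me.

The ratio is approximately 10^(7.3 − internal pH), so drifting upward by 0.3 units halves my answer. That bottle could cause such drift, because these vesicles can alkalinize and aggregate beyond about 25 mM monovalent ions. I cannot count on ATP to undo it. I will therefore isolate them quickly in low-salt medium, using 20 mM HEPES/Tris at pH 7.3 and 210 mM sucrose throughout. The evidence is inconsistent across labs, so before sending any parameters I will vary salt at fixed osmolarity and inspect pH and clumping.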